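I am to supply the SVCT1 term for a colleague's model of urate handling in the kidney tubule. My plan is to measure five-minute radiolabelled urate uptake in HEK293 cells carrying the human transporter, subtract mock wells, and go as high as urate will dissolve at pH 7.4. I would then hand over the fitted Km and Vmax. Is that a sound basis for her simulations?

My curve would stop too early to support either constant. I shouldn't dismiss alkali on account of urate's charge or the cells' health, because over five minutes this transporter can move tracer about as fast at pH 10, where millimolar urate dissolves.

I'll first spend a plate comparing 10 µM label at pH 7.4 and 10, with equal sodium and mock subtraction. Given similar rates, steady pH and intact cells, I'll extend to 1.5 mM in Krebs–Ringer plus 20 mM CAPS at pH 10, verify linear uptake over five minutes, and fit v = Vmax × S/(Km + S). That only gets me to roughly half saturation, so the intervals will be wide.

What matters most for her model is that these are pH 10 constants. Matching tracer rates only tell me that Vmax/Km is similar. I'll also compare both buffers at about 500 µM, where a gap would mean the kinetics have shifted.

For the simulations themselves, I'll give her clearance, v/S, measured over the soluble range at the tubular pH she is modelling.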